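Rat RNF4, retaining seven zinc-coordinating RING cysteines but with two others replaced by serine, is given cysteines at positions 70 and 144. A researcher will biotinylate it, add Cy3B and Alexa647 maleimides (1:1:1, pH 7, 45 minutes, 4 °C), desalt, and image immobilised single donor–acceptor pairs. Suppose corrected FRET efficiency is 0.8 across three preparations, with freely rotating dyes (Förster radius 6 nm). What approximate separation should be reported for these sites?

Maleimides react with accessible cysteine thiolates, and energy transfer between the attached dyes falls with distance according to E = 1/[1 + (r/R₀)⁶]. Free rotation supports the orientation factor assumed in the Förster radius.

The seven retained RING cysteines might seem to offer competing targets, which could misplace the dyes or unfold the domain. However, their sulfurs are bound to zinc within a folded structure and react much more slowly than exposed thiols. Appreciable labelling there would be expected with zinc removal, denaturation or prolonged exposure to excess reagent. Here, only one equivalent of each dye is offered for 45 minutes, cold and at neutral pH, so the two introduced cysteines should take up nearly all the label that reacts with protein.

Rearranging gives r = 6 × (1/0.8 − 1)^(1/6) = 6 × 0.794 nm. The separation to report for positions 70 and 144 is therefore **about 4.8 nm**, understood as an apparent dye-to-dye distance averaged over the motions of the linkers and the flexible chain.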